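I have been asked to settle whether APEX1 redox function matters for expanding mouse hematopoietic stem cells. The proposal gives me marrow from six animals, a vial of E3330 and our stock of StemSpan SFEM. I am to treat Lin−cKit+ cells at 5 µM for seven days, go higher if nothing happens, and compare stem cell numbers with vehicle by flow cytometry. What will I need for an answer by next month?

First I need a different medium. E3330 leaves no detectable expansion defect in SFEM, and going higher won't uncover one. In polyvinyl alcohol (PVA) medium, the same 5 µM costs about half the phenotypic stem cells by day 7. Following the proposal would have me dismissing a target whose inhibitor has a large effect.

So I'll seed 100,000 cells/ml in PVA on fibronectin at 5% oxygen, and change about 65% of the medium every two to three days, replenishing the drug. I'll titrate for activity with little toxicity and confirm with APX2009 at 2 µM. On days 3 and 7 I want absolute Lin−Sca-1+cKit+CD150+CD48− counts, since the percentage could climb while the population shrinks.

My colleagues will ask why I switched, so I'll split every animal's cells between vehicle and drug in both media. With R as inhibitor count over vehicle count, I'll test log(R in PVA) − log(R in SFEM) against zero. A negative value means stronger inhibition in PVA. I'll order the PVA reagents today and book the mice once they arrive.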